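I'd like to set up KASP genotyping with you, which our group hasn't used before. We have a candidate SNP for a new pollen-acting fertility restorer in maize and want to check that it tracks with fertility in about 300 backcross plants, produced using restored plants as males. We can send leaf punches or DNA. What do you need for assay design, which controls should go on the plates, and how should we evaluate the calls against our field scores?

If restoration is gametophytic and the mothers were male-sterile, nearly all 300 should be fertile heterozygotes, so your test is transmission: close to 100% carriers for a tightly linked SNP versus 50% for an unlinked one.

1. For design, supply 50 to 100 bases on each side, marking both alleles and nearby parental variants, and check for paralogs.
2. Punches are simplest. For DNA, 10 to 20 ng/µl is typical, but confirm submission requirements.
3. Include two water blanks, both parents and known heterozygotes on each plate. Add restorer-allele homozygotes if viable, since one cluster alone calls poorly. Pilot about 24 samples.
4. Inspect clusters blind to field scores, then retest noncarriers and sterile plants. Confirmed fertile noncarriers suggest recombination or another restorer. In CMS-S, each cross selects new restorer mutations, so even a causal SNP can have a few exceptions. Check their flanking markers and test allelism before counting them against it.

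For a 1:1 fertile versus sterile comparison, pollinate restored plants with maintainer.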